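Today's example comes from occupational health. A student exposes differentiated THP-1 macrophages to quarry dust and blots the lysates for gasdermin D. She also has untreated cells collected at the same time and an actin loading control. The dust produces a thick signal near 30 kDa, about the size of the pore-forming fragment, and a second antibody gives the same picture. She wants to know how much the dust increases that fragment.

What has she established so far? Two antibodies agree that the signal comes from gasdermin D, but both could be binding more than one piece of it. In THP-1 cells infected with mycobacteria, this region can hold two bands, with only the upper matching the pore-forming fragment. Evidence for that doublet is narrow, so she must check whether dust produces it.

Above all, she needs the known fragment on the same gel. She gives differentiated THP-1 cells 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. She loads this lysate beside her samples at 20 µg per lane on a 12% Bis-Tris gel, with a long run and short exposure to distinguish bands 1–2 kDa apart.

Now she measures only the band level with the reference, divides by actin, and divides again by the same ratio for untreated cells. If their signal is at background, she simply reports band/actin. Including an equally bright neighbor would double her answer. Her result describes cleavage, and showing that gasdermin D kills these cells takes a separate experiment.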